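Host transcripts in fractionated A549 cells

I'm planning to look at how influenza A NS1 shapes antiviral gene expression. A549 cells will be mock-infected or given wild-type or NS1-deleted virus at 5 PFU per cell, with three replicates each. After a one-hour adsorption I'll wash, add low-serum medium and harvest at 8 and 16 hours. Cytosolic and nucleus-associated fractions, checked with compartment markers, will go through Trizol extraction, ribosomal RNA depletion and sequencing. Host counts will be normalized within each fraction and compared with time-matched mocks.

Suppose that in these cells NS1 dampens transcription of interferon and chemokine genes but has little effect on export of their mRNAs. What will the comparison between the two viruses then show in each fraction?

The nucleus-associated fraction contains nascent and newly processed transcripts, while the cytosolic fraction contains those that have been exported. If NS1 reduces transcription and leaves export alone, fewer interferon and chemokine transcripts enter the nuclear pool, and proportionally fewer reach the cytosol. Deleting NS1 should therefore raise both pools together. An export block would look different, with wild-type infection depleting these mRNAs from the cytosol much more than from the nucleus.

Could unequal replication produce the difference instead? At 5 PFU per cell, roughly 99% of cells should receive infectious virus, assuming the titers carry over to A549 cells, so differences in spread will matter little. Viral RNA per cell may still differ, especially by 16 hours. However, for viral load to explain stronger induction, the deletion virus would have to outgrow the wild type, and in interferon-competent cells it generally does worse. That would tend to narrow the gap, and it is unlikely to erase the large effect of losing NS1. The expected direction holds.

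Normalizing within each fraction lets you compare the fold change between viruses in the nucleus with the corresponding fold change in the cytosol. The cytosolic difference may lag somewhat at 8 hours if transcripts are still accumulating, and its size at 16 hours will depend on each gene's kinetics.

**Transcripts such as IFNB1, IFNL1, CXCL10 and CCL5 will be higher with the NS1-deleted virus than with wild type in both fractions, by broadly similar factors.** Relative to mocks, the deletion virus will induce them strongly and the wild type more weakly. Each gene's cytosolic-to-nuclear ratio will be about the same for the two viruses, with no selective nuclear buildup in wild-type infection.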